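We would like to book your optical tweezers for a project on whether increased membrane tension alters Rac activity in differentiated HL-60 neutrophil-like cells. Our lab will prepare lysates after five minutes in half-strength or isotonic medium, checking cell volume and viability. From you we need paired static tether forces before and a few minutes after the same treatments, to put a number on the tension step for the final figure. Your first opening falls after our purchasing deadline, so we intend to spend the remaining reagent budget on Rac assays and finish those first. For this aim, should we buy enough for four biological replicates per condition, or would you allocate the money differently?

Four replicates is reasonable for a sizeable Rac change, but spending everything first assumes that our measurement will find a tension step, so let me check that. Half-strength medium can at most double cell volume, and allowing for the osmotically inactive fraction gives perhaps 1.7 times. For a roughly round cell, that requires about 40% more apparent surface.

Neutrophils hold enough membrane in wrinkles to roughly double their apparent area, and I would expect differentiated HL-60 cells to have a substantial reserve too. Your treatment could therefore be absorbed largely by unfolding. Unfolding takes some force, so tension may rise, but regulatory volume decrease and cortical remodelling act over minutes and could erode that rise before you lyse. Your volume check would confirm swelling without settling this.

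Could we resolve a small remainder? Tether force scales with the square root of apparent tension, so a 20% increase moves a 10 pN tether by only about 1 pN. Pairing helps, but that is marginal, and weaker attachment to the cortex could offset it. Cell death worries me less, given the spare membrane and your viability check. Meanwhile, Rac could respond to dilution of ions or to volume signalling, leaving you with a convincing biochemical effect and no demonstrated tension change.

I cannot say the step will be absent, but the risk is substantial enough to change the order of work. Buy the reagents for four replicates before the deadline, provided they will keep, but leave them unused until our first session. We would measure tethers over time in half-strength medium and a stronger dilution, and you would then spend the assays on whichever tolerated treatment and time point measurably raises the force.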